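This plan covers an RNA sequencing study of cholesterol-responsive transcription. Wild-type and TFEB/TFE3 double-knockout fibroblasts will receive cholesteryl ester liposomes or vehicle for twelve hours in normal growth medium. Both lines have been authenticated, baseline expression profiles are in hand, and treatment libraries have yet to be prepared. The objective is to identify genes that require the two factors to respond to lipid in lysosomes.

Measure lipid uptake before making libraries, and dose each line to reach the same internal load. Even under fed conditions, these knockouts may accumulate less dextran and no detectable liposome-derived cholesterol. At a shared dose, nearly every lipid-responsive gene could then appear factor-dependent through failed delivery alone. The deficit is not seen everywhere, and load matching rests on reasoning rather than validation, so confirm both in these lines.

1. Cross several concentrations with several harvest times, including matched vehicles and additional high knockout doses.
2. Assay total cholesterol in washed cells, starting early enough to limit differences in degradation. Normalize to milligrams of protein and subtract the vehicle value to obtain load. Verify microscopically that labeled ester enters lysosomes.
3. Pulse companion wells briefly with dextran bearing a pH-insensitive fluorophore. Anticipate weaker knockout signal, and use one imaging setup that detects it above background without saturating wild type.
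4. Select dose pairs giving equal loads, preferably at three levels. This choice determines whether the sequencing can answer the question. Vary concentration first, because transcription changes with time. Screen every vehicle dose for toxicity, and include one equal-dose pair to capture the total effect.
5. Measure load again in sister wells at RNA harvest. For each gene, fit expression response = genotype + load + genotype × load, using only loads reached by both lines. Treat separate curves as support for regulation after uptake, and a shared curve as consistent with delivery alone.
6. If the ranges do not meet, record downstream dependence as unresolved. Switch delivery route, or preload cells and then deplete the factors acutely.
7. Test wild type independently for nuclear TFEB and TFE3 and induction of established targets. Soften any mediation claim if these are missing. Do not rely solely on rescue, which may restore entry of the lipid.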